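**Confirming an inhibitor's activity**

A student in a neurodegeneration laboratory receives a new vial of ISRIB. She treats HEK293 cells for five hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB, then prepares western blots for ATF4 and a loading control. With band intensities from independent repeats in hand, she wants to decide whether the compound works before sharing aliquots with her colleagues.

The standard test is loss of ATF4, which can mislead in primary rat cortical neurons. At these doses, they can regain some translation yet keep ATF4, unlike their non-neuronal neighbors or neurons given a PERK inhibitor. Reports vary, so anyone using neurons should check both outputs.

This student, however, used HEK293 cells, where ISRIB suppresses ATF4. Her blots are sufficient. She should normalize to the loading control and calculate (stressed − stressed with ISRIB)/(stressed − vehicle). Provided thapsigargin clearly induced ATF4, a value approaching one confirms that the vial is active.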